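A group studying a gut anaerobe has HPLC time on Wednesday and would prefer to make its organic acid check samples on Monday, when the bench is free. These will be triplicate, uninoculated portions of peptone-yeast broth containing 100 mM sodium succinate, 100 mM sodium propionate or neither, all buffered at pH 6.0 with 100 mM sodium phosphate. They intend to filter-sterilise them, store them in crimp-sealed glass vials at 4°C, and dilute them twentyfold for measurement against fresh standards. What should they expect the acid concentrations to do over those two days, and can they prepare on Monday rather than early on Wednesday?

For succinate or propionate to change between Monday and Wednesday, something has to consume it, react with it or carry it out of solution. Consumption would be the obvious route in a rich broth, but these portions are uninoculated, filter-sterilised, sealed and refrigerated. There is no culture to turn succinate into propionate, and a stray contaminant would have little chance of denting a 100 mM pool in two days at 4°C.

Chemically, both are stable saturated carboxylates. Neither oxidises appreciably in the air left in a vial, nor reacts with peptides at a meaningful rate in cold water near neutrality. Any slow changes in the broth itself should be negligible on this scale.

Volatility deserves a moment because propionic acid can escape from acidified samples. With a pKa near 4.9, though, only about seven percent is in the neutral form at pH 6.0, and that form strongly prefers water to a small, cold headspace. The crimp seal also prevents evaporation from concentrating the samples. Succinate is effectively nonvolatile, and I see no plausible way for glass or septum to absorb a measurable share of either.

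Could anything crystallise in the refrigerator? Both sodium salts are far below their solubility limits. Concentrated disodium phosphate can come out in the cold, but a 100 mM buffer at pH 6.0 is mostly the very soluble monobasic form, and its pH shifts little on cooling. Nothing is being frozen, so freeze concentration does not arise.

The twentyfold dilution brings each added acid to about 5 mM, a comfortable level for ordinary organic acid HPLC. Peptone and yeast extract may contribute some succinate or overlapping peaks, but that would be equally true of Wednesday's broth, and the unsupplemented portions already reveal it. Fresh standards take care of the instrument's response on the day.

I expect the concentrations to stay unchanged within measurement precision, at about 100 mM above any broth background for each added acid. They can prepare the samples on Monday exactly as planned.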